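An intervention aimed at one process can shift a coupled one, and both then show up in the outcome. I've been reading about Arabidopsis buds repeatedly dosed with iodide to scavenge hydrogen peroxide. Their petals end up with more superoxide signal, so changes in cell shape can't be assigned to peroxide loss alone. The mechanism is unknown, but staining for both oxidants reveals the ambiguity.

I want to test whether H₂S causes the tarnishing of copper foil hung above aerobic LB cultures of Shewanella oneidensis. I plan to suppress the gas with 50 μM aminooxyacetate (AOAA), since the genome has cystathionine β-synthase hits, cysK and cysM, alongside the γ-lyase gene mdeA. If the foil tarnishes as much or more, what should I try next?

The petals offer only a pattern, but it tells me to ask what else my treatment moves. Here that is sulfide removal. Those hits are cysteine synthases, which consume sulfide using the cofactor AOAA attacks, while MdeA keeps producing it. I could acquit H₂S after actually giving the foil more.

At 50 μM, AOAA raises this organism's H₂S even in LB, most likely by inhibiting CysK, whose deletion raises it too. So I won't just increase the dose. I'll measure H₂S with methylene blue, and switch to 7.5 mM propargylglycine, which inhibits γ-lyases and sharply lowers release. A cysK deletion and its complemented strain will provide the opposite comparison. If sulfide is responsible, tarnishing should fall with propargylglycine and rise with the deletion.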